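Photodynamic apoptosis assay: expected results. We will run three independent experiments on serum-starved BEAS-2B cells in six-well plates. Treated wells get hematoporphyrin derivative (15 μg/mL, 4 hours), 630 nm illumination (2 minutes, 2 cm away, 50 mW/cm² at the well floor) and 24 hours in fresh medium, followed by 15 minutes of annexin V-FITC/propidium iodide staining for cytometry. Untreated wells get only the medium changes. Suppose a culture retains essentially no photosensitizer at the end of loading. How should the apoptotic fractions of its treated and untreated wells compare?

The treated and untreated wells should have about the same apoptotic fraction. Photodynamic killing requires a sensitizer to absorb light and pass the energy to oxygen. The resulting singlet oxygen acts over a very short distance, so cells that retain essentially no porphyrin should suffer essentially no photodynamic injury.

Only the treated wells are illuminated, however, and the source is just 2 cm away. Could the light itself cause apoptosis? It would have to heat the cells to injurious temperatures or excite enough of their own pigments to damage them.

The irradiance is specified at the well floor, so the short distance is already accounted for: 50 mW/cm² for 120 seconds gives 6 J/cm². Over a well of roughly 10 cm², that is about 60 J. Medium, clear plastic and a cell monolayer absorb very little at 630 nm. If a few percent were absorbed by 2 mL of medium, the temperature would rise by roughly a few tenths of a degree, whereas heat-induced apoptosis requires several degrees above 37 °C, usually for much longer than two minutes. Direct photodamage is similarly implausible. DNA and flavins absorb essentially no red light, and endogenous porphyrins are too scarce to make this modest dose toxic.

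Serum starvation, medium changes and harvesting will produce some annexin V-positive cells, but both sets of wells share that background.

The expectation therefore holds. Across the three experiments, both the early apoptotic fraction (annexin V-positive, propidium iodide-negative) and the late, double-positive fraction should remain at the untreated baseline, within ordinary replicate variation.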